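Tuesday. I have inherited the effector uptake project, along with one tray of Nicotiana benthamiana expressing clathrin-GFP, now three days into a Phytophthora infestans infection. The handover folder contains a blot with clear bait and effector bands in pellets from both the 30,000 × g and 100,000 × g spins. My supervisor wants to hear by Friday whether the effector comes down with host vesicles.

Above all, I must get the 30,000 × g pellet onto anti-GFP beads, resuspended without detergent. Vesicle size tempts me toward the harder spin, but plant early endosomes retain clathrin and should settle sooner. That old blot decides nothing, because the high-speed effector might be in Phytophthora's own vesicles. The evidence is slim, so I'll capture the second pellet separately too, match the loading by leaf weight, and compare eluted effector both outright and divided by bait. If I can manage only one capture, the slower pellet gets it.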